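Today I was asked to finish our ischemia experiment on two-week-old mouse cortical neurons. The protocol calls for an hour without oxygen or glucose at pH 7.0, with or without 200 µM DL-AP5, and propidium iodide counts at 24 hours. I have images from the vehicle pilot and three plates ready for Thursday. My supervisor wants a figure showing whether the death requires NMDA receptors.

A negative result would be ambiguous as planned. L-AP5, like glutamate, potentiates the acid-gated channel ASIC1a at this pH and might counteract protection, although that cancellation is unproven. I will use pure D-AP5 at 50 µM.

That alone may not suffice, because receptor blockade can increase glutamate accumulation and ASIC-dependent death. I therefore need vehicle and D-AP5 groups, each repeated with 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, plus glutamate measurements. Finished solutions must agree within 0.02 pH units. If D-AP5 helps only alongside the inhibitor, I will suspect masked NMDA receptor involvement.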